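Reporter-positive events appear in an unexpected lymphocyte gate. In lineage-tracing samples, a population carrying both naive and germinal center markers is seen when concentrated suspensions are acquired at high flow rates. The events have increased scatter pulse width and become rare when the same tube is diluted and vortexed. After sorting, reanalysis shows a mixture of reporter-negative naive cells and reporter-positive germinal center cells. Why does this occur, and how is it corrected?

These events are doublets, each consisting of a reporter-negative naive B cell and a reporter-positive germinal center cell. When two cells stick together or cross the laser almost simultaneously, the instrument records their combined fluorescence as one event. Concentrated samples and high flow rates make this more frequent. The increased pulse width, loss on dilution and separation into two ordinary populations after sorting together confirm the explanation.

The correction involves both sample handling and gating.

1. Dilute to about 5 to 10 million cells per mL and acquire at a low or medium flow rate, which narrows the sample core. For sorting, keep the event rate below roughly a quarter of the drop frequency.

2. Reduce adhesion by keeping cells cold in calcium- and magnesium-free PBS with 2% serum and 2 mM EDTA. Mix and pass them through a 35 to 40 micron mesh just before acquisition. If the suspension is stringy, first treat it with DNase I at 20 to 100 micrograms per mL in medium containing magnesium and calcium, since EDTA inhibits the enzyme.

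3. Exclude dead cells, then gate singlets on forward scatter area versus height, followed by side scatter width versus height. Backgate the true germinal center population to make sure these gates retain its large blasts.

4. Sort in purity mode and reanalyze an aliquot. If contamination persists, dilute further or sort a second time.

Existing files can usually be rescued by applying the same singlet gates, although some closely overlapping pairs will survive. Recalculate reporter frequencies afterward, because doublets can falsely suggest labeling of naive cells. Earlier bulk sorts from this gate should be treated as mixtures.

A few events may remain with normal pulse width at a frequency independent of dilution. Recently activated B cells can express both IgD and GL7, so check those by imaging or reanalysis before discarding them. For routine monitoring, events positive for both CD3 and CD19 are a convenient indicator of how many doublets are escaping your gates.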